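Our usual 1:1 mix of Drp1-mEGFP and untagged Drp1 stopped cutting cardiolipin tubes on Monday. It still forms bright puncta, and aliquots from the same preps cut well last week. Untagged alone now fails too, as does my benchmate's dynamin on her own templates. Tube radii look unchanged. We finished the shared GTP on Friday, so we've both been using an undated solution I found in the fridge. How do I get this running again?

The fridge GTP is the likely culprit, since it's what you and your benchmate share. It may have hydrolysed or be the wrong concentration. Drp1 assembles on cardiolipin without GTP, so puncta without cutting fit.

- Borrow a trusted aliquot or make fresh 100 mM GTP, adjusted to pH 7 with NaOH. Check a dilution at 253 nm (extinction coefficient 13,700 per molar per cm).
- Compare fresh and fridge GTP at 1 mM with 2 mM MgCl2, using the same protein and tubes. Cutting with only the fresh stock settles it.
- If both fail, remake any shared buffer and oxygen scavenger, checking magnesium and pH, then check the stage temperature.

Once it works, discard the fridge tube and keep dated, single-use aliquots at −80 °C.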